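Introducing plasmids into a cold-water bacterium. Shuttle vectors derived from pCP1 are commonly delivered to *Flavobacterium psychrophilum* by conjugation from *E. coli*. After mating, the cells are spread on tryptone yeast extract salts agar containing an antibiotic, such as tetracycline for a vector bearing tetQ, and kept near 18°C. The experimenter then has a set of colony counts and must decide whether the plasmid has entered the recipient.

Choose gentamicin selection where possible, and always include a matched mating with a plasmid-free donor. Tetracycline can let hundreds of false-positive recipient colonies through within 6–7 days, so even a crowded plate is no evidence of transfer. Substitute aac(6′)-aph(2″) for the tetQ coding region, preserving the expression signals, and use gentamicin at 10 µg/mL. Genuine transconjugants typically appear in 3–4 days while the control remains bare. Purify them and verify by plasmid extraction. Support for this preference is narrow, and tetracycline is still suitable wherever its control is blank and its colonies carry plasmid.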